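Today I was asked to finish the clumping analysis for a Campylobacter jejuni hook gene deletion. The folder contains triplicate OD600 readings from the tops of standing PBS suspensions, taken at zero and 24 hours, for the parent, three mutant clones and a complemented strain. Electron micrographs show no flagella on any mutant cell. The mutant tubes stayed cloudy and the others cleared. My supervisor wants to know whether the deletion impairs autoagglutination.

A hasty verdict that these readings need repeating in another medium would throw away a sound answer. The suspension medium becomes a worry when flagella are only partly impaired. Such cells can settle like their parent in PBS or plain broth, and then I would try Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours.

These micrographs show complete loss of flagella, though, and PBS is generally adequate for detecting that. The cloudy mutant tubes are just what I would expect, so I will use the existing measurements.

For each tube, I will calculate percent autoagglutination as 100 × (starting OD − OD at 24 hours) / starting OD. I will plot the clones separately, with the spread among their tubes, beside the parent and the complemented strain. Agreement among clones would argue against chance phase variation, while recovery in the complemented strain ties the effect to the deletion. Provided the numbers match the appearance of the tubes, I will report that the deletion impairs autoagglutination in PBS at 24 hours.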